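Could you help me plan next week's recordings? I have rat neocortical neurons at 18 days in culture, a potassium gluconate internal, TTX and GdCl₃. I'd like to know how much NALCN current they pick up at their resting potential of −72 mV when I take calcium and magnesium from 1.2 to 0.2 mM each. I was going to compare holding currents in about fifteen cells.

Build the experiment around −100 mV. At −72 mV, your solution change may also evoke a Gd³⁺-blockable outward current that obscures NALCN or even flips the response's sign.

Keep 1 µM TTX on and leak subtraction off. Collect 50 ms steps, every 10 mV from −100 to −50 mV, in each bath, then again with 10 µM Gd³⁺. From the last 5 ms, work out D(V), the divalent-induced change minus the change surviving Gd³⁺.

Plot it first, because the outward current has been inferred in just one preparation. If the line heads straight for zero around 0 mV, holding currents will do. If it reverses far more negatively, use 0.72 × D(−100), provided D(V)/V settles to a constant at your lowest steps. Without that plateau, go more negative and withhold the estimate. Show the net resting current too.

Treat the result as a ballpark that the truth could exceed. Scaling assumes fixed conductance, but expressed NALCN can lose conductance at negative voltages, potentially leaving you close to threefold under. Watch for inward current fading during steps. Overestimation is also possible, so confirm the current's identity by knockdown.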